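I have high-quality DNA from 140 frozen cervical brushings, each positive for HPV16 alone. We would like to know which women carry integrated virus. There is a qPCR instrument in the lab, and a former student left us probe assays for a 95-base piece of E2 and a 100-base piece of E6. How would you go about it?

Most people would start with your E2/E6 ratio, but expect that to miss about a quarter of integrations. An amplicon loses signal only when a break or deletion interrupts it, so disruptions elsewhere look episomal.

Instead, cover E1 through L1, late genes included, with five similarly sized amplicons of 1–2 kb, leaving minimal gaps. Quantify each against its own standard curve, divide by an E6/E7 reference of comparable length, and take the smallest ratio. Provisionally, above 0.9 is presumed episomal, 0.1–0.9 is mixed, and below 0.1 is integrated.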